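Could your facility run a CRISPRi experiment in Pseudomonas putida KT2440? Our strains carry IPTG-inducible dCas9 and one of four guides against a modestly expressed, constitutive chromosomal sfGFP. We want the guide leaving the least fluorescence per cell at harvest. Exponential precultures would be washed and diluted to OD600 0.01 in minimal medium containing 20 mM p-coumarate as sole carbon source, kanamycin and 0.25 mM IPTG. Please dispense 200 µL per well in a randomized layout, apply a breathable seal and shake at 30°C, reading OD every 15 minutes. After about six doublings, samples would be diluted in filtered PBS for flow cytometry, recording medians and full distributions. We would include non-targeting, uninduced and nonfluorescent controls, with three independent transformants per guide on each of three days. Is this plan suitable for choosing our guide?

Choosing among these guides requires that differences in residual sfGFP remain visible at harvest. Because sfGFP is stable, protein made before induction disappears mainly through growth. Six doublings leave roughly 1.6% of the starting amount per cell, or somewhat more allowing for the delay in dCas9 accumulation. This floor could compress differences between excellent guides, but it is shared by all four and is unlikely to reverse their order. The stated goal is also fluorescence at harvest, which the assay measures directly.

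Background deserves attention because the reporter is modestly expressed. KT2440 can secrete fluorescent pyoverdine in minimal medium, and p-coumarate or its metabolites could interfere with bulk optical readings. Here, however, fluorescence is measured from individual cells diluted in PBS, and these compounds are poorly excited by the usual 488 nm laser. The nonfluorescent control defines the remaining cellular background. Guides that both reach that level would be effectively tied for this purpose.

Growth on 20 mM p-coumarate may involve a lag, and oxygen transfer in 200 µL wells can become limiting. Yet six doublings from the stated inoculum give an OD of only about 0.64, which this much carbon should comfortably support. Shaking, the breathable seal and the randomized layout limit uneven aeration and positional bias, while the growth curves would expose a guide that slows growth and thereby alters protein dilution. Kanamycin maintains selection, and IPTG induction does not depend on the inducer being metabolized.

Leaky dCas9 expression could lower fluorescence before induction, but the uninduced and non-targeting controls would reveal it. Cells escaping repression would appear as a bright subpopulation in the full distributions, and independent transformants would expose an aberrant clone. The non-targeting strain also accounts for the general burden of producing dCas9.

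The plan is suitable and should go ahead as described. The risk of a misleading choice appears low, and confidence is fairly high that it will identify the best guide, or equally good guides, under these conditions.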